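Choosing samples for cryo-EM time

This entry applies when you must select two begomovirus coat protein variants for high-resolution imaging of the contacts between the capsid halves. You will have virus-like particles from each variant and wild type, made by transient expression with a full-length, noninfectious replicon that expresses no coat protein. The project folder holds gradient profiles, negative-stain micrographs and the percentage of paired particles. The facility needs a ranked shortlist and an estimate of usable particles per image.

1. Set aside the ranking by pairs. With full-length DNA, a variant lacking the contacts you want to image can still form abundant doubles, meaning two adjacent isometric shells. Normal banding cannot exclude this, since it mainly reports the protein-to-DNA ratio.

2. Confirm that samples were handled identically, because doubles seem to fall apart easily and shift the counts.

3. Rescore the junctions blind, using criteria fixed on wild type. This step matters most. Geminates (G) have a straight line across their whole width, whereas doubles (D) have two rounded outlines without it. Tally singles (I) and ambiguous particles separately.

4. Rank by G/(G + D + I), and multiply this by the expected particles per image for a rough usable yield. Also give G/(G + D), which shows what share of picked pairs will be useful.

5. Leave variants without geminates off the shortlist. Zero among n particles puts the approximate 95% upper limit at 3/n.

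6. Before booking, compare two-dimensional class averages with a known geminate structure, because this scoring scheme has not been validated.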